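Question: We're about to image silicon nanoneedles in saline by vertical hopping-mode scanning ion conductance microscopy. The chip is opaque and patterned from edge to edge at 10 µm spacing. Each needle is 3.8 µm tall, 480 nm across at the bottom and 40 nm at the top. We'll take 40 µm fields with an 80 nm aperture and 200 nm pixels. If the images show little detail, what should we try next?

Best answer: The usual suspect would be landing outside the array, but with your whole chip patterned, every field will contain needles.

Look at the angle at which probe and surface meet. A sensor that responds to blockage ahead of it is poorly placed to notice something alongside it. Unless the response reaches its trigger level, it carries on to the next surface, leaving no trace of the first.

For your pipette, the thing alongside is a wall about 3° from vertical, topped by a point half the aperture's width. The current probably won't fall to the setpoint until the chip is close. You would get a convincing image of flat silicon, and could waste days changing pipettes or reject a sound batch. Smaller pixels would sample the points better while doing nothing for the walls.

Try tilting next, since needles like these can drop out of a vertical image yet show up on a slanting approach. Bring the pipette to about 33° above the substrate, and make sure that the hopping motion follows its axis. Set hops safely above 7 µm. Look for steps in the raw data, then remove the slope and rotate into substrate coordinates to read heights. That angle rests on experience with a single instrument, so compare your result with electron micrographs and examine the needles afterward for contact damage.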